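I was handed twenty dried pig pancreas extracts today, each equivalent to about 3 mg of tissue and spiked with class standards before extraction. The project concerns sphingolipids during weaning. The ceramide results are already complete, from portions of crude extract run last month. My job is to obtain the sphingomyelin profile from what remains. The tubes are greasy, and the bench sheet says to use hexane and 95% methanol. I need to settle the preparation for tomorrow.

My first thought is whether anything I need could leave with the hexane. Ceramides could. In a 2:1 partition, going from dry methanol to 5% water takes away more than half their signal, and short chains are not evidently spared. If I needed them, I would use 2% water, lose about a quarter, and still be rid of most of the fat.

However, those numbers came from crude portions, so nothing I do tomorrow can affect them. I only need sphingomyelin, which stays mainly in methanol at any of these water levels. I will follow the bench sheet.

Each tube gets 2 mL of hexane and 1 mL of 95% methanol, three 30-second vortexes, and a five-minute spin. I will take off the top layer, dry the bottom one under nitrogen at 30°C, and redissolve it with less dilution than the crude material required. Then I will quantify against the sphingomyelin standard. Since this material is new to me, I will first check both layers of a pooled sample for fat removal and recovery.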